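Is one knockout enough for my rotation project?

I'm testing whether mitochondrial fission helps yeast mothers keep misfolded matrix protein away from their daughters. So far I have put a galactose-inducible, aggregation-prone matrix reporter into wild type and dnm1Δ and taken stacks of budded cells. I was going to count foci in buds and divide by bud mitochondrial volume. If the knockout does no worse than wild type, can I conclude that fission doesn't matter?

Best answer: No. Without Dnm1, continuing fusion turns mitochondria into nets, where aggregates preferentially cluster. Those mothers can retain aggregates even better than wild type, hiding the defect you are looking for. Dividing by volume won't help, because aggregates aren't spread evenly through that volume.

Make dnm1Δ fzo1Δ your main test, since it lacks fission but stays tubular. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe the clustering that still occurs through the matrix. Keep your single knockout as a shape control. Always remove DNM1 first, or mitochondria will fragment and lose their DNA. Verify tubules and absent fission with frames about ten seconds apart.

Induce for about 90 minutes, track clustering for at least another 90, and score buds receiving any aggregate in 150 to 300 cells per strain. Also compare at equal starting counts. Expect slower clustering and more inheritance in dnm1Δ fzo1Δ, and almost no clustering with the most inheritance in dnm1Δ mgm1Δ. Both also lack fusion, so this would implicate remodeling without singling out fission.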